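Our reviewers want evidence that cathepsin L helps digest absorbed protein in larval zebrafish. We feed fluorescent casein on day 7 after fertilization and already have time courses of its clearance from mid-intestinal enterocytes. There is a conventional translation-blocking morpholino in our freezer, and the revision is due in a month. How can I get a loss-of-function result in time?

Most people would inject eggs, but little activity survives to day 7. Soak the larvae instead. Start on day 6 with 20 µM of your existing morpholino in fish water, feed casein after 24 hours, and maintain the oligo until the last time point. Treat siblings with a matched control. Pinocytosis carries it into the specialized mid-intestinal enterocytes alone, where enough escapes endosomes to work without conjugates or gavage. Score clearance there and expect partial knockdown. Because validation is sparse, measure the remaining cathepsin too, allowing about 48 hours if it persists.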